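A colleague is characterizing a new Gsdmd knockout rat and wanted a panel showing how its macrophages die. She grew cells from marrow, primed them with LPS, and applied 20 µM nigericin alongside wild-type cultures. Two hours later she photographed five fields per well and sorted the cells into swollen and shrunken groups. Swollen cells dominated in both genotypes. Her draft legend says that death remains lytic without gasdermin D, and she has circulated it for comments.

The legend goes further than these photographs allow. In mouse macrophages without GSDMD, nigericin can produce a swollen, necrotic appearance even when caspase-3 and caspase-8 are strongly cleaved. Osmotic disturbance by the ionophore is the likely, though unproven, explanation. If rat cells do the same, sorting by shape could miss enough apoptosis to reverse her conclusion. The mouse evidence is limited and inconsistent across labs, so she should repeat the work with ATP while keeping nigericin wells for comparison.

1. Treat both genotypes with 100 ng/mL LPS for three hours. Include wells that will receive ATP with NLRP3 inhibited, since ATP can change shape through its receptor alone.
2. Load a fluorogenic DEVD substrate for caspase-3/7 and 0.1 µg/mL propidium iodide (PI) with two hours of priming left.
3. Photograph the starting state, add 5 mM ATP, and begin imaging immediately at intervals of a few minutes. Keep some wells running past two hours to catch secondary necrosis.
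4. For every cell, work out lag = PI onset time − DEVD onset time. Treat lags within the wild-type spread as simultaneous.
5. Assign apoptosis to cells that shrink and fragment with a clearly positive lag, whether or not they lyse afterward. Assign primary lysis to those that swell with simultaneous signals. Record disagreements as ambiguous, and do not count blebbing that subsides.
6. Cross-check with population curves, dividing positive counts by the count in a detergent-permeabilized well of matching genotype and density. With ATP, a DEVD lead of roughly an hour is expected in mouse knockouts, though rats may differ.

Merely adding DEVD to her endpoint would not help, because pyroptotic cells become positive as well. The substrate can also enter intact cells slowly, shortening the apparent lead. If many calls remain doubtful, she should look for annexin V staining without PI uptake, or blot for strong caspase-3 and caspase-8 cleavage.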